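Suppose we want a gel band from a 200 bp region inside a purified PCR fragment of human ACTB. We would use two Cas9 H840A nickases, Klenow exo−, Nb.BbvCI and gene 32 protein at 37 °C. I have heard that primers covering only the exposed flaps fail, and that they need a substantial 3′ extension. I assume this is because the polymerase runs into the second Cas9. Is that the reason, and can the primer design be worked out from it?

The failure is established, and your explanation is likely but unproven. Primers support exponential amplification when their 3′ overhangs past the flap have a predicted melting temperature (Tm) above 50 °C. With weaker overhangs, or none, they do not.

Follow the strands to see how your explanation would produce this. Each Cas9 pairs its guide with one strand and nicks the other, exposing a flap. A primer binds there, and Klenow extends it toward the opposite site. For growth to become exponential, the new strand must then be copied from the other primer.

If Klenow halts at the opposite Cas9, that strand ends before the sequence that the other primer's flap segment would recognize. Only the overhang, which matches DNA between the sites, has anything to pair with. The relevant stability would then be that of the overhang alone, and gene 32 protein may reduce it further. An overall Tm would count bases that have no partner at this step.

Another possibility is that a longer overhang simply helps the primer bind and begin copying at its own site. Both accounts lead to the same design. Neither predicts the figure of 50 °C, which is an empirical threshold.

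For your ACTB fragment, proceed as follows.

1. Locate both non-target flaps and choose a segment complementary to each. Tm values of about 40–56 °C can work.
2. Put a tail containing the Nb.BbvCI site on each 5′ end.
3. Extend each 3′ end into the intervening duplex until the added bases, calculated by themselves, exceed 50 °C. This is the decisive step, and it takes an estimated 15–25 bases.
4. Incubate the fragment with guide-loaded Cas9 for 15 minutes, setting up no-Cas9 and no-template controls alongside.
5. Amplify for 90 minutes at 37 °C with final concentrations of 50 nM per primer and 2 µM gene 32 protein, then run your gel.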